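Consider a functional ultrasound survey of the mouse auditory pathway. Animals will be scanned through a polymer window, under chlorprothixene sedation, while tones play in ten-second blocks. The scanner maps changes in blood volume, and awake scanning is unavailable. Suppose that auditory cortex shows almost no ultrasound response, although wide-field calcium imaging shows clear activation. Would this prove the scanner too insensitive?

This instrument detects neural activity indirectly, through the vessels. Any such method depends on the intermediate step surviving whatever drugs the animal receives, and confirming the neural activity does not test that step.

Evoked blood volume changes arise largely from arteriolar widening, which chlorprothixene can nearly abolish while wide-field calcium appears normal. A sound instrument might therefore be rejected for missing a change that never occurred. The optical findings are inconsistent between laboratories, and their extension to ultrasound is a suspicion.

To settle it, scan mice given about 1% isoflurane and no chlorprothixene, a regimen that delays arteriolar dilation but maintains or increases it. Keep below roughly 1.5%, beyond which weaker responses are reported. Wait for a stable baseline, allow for a late peak, and compare tones with silence. If the sedative was at fault, the cortical signal should emerge. If it does not, measure arteriole diameter optically before blaming the scanner.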